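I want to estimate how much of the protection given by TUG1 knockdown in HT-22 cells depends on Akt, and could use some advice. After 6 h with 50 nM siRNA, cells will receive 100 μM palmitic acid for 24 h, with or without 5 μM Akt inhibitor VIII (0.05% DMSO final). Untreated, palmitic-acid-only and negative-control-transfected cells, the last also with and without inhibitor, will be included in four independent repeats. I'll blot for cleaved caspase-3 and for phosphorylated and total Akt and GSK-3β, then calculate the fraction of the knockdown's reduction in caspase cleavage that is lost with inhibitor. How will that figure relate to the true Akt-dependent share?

DMSO can stress cells and alter signalling, but 0.05% is well below the concentrations that usually do so. It would have to change caspase cleavage substantially, and differently in knockdown and control cells, to distort the estimate. That is unlikely, and adding the same vehicle to inhibitor-free wells removes the question.

A larger concern is that Akt inhibition can increase apoptosis regardless of TUG1, which could masquerade as lost protection. The negative-control cells with and without inhibitor address this, provided they also receive palmitate, because protection can then be measured against its own baseline in each condition. If the inhibitor raises that baseline greatly, absolute and proportional reductions will give different answers, so the scale should be fixed beforehand and the bands kept within the linear range.

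Incomplete inhibition would leave some Akt-dependent protection intact and lower the estimate. Inhibitor VIII is weaker against Akt3, and albumin carrying the palmitate may reduce free drug. Still, 5 μM is a normally effective cellular dose, and the planned blots test this directly. If Akt phosphorylation falls strongly and the knockdown no longer raises GSK-3β phosphorylation, a large underestimate is unlikely. Some residual phospho-GSK-3β is expected from other kinases.

The figure should therefore be a reasonable approximation of the Akt-dependent share of the reduction in caspase-3 cleavage. Within each repeat, calculate protection as one minus the ratio of knockdown to negative-control cleavage, separately with and without inhibitor. The fraction lost is one minus the ratio of protection with inhibitor to protection without it. For example, protection falling from 60% to 20% means that about two thirds depends on Akt. The result can support a description such as little, about half or most, and would need treating as a lower bound if the blots showed appreciable remaining Akt signalling.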